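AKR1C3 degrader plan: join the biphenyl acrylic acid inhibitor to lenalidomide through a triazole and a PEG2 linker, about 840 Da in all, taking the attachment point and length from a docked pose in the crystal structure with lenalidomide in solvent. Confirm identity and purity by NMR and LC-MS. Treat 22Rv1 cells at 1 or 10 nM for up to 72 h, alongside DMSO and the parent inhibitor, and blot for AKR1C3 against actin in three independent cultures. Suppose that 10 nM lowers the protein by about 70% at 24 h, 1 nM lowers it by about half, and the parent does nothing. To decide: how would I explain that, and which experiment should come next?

Let's ride along with one degrader molecule. It first sits in warm medium, where some of its neighbours bind serum proteins and others lose their glutarimide ring to hydrolysis over hours. At 840 Da and carrying an acid, it probably enters the cell slowly. Those losses could limit the effect by 72 h, but they cannot create a fall in AKR1C3 at 24 h.

Inside, it must fit the enzyme's pocket while trailing a linker and lenalidomide. Could that bulk spoil binding? Docking doesn't guarantee a fit, and some affinity may be lost. But the attachment was chosen to point into solvent, and a loss large enough to matter would leave us with little effect, whereas we see half the protein gone at 1 nM. Our molecule also needs only a brief hold. It brings AKR1C3 to cereblon, the enzyme is ubiquitinated and sent to the proteasome, and the molecule is free to go again. The parent can only sit in the pocket, so it leaves the protein level unchanged.

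Our molecule might instead use its lenalidomide end to remove another protein, such as GSPT1, and lower AKR1C3 indirectly. That would require a potent accidental activity at 1 nM, with enough loss of synthesis and turnover to halve AKR1C3 against actin within a day. This is much less likely than the designed route, and competition with the parent will test it.

So we would explain the result as catalytic, cereblon-mediated degradation of AKR1C3, with half the protein lost at about 1 nM. Next we should run a rescue experiment, giving 10 nM degrader after a one to two hour pretreatment with excess parent inhibitor, excess lenalidomide (roughly 10 µM each), MG132 or MLN4924, with each blocker also tested alone. We should use the earliest time that gives clear loss, ideally 6 to 12 h, to limit blocker toxicity. We expect all four to preserve AKR1C3, showing that the loss needs the enzyme's pocket, cereblon, the proteasome and an active cullin ligase.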